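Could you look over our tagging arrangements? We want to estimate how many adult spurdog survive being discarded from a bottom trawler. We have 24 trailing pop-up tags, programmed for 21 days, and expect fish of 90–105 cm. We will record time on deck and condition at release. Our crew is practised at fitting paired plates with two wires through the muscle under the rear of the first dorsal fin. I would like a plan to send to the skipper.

Keep the attachment your crew knows. Its weakness appears on long deployments, when wires gradually migrate through the thin muscle and can release the entire harness after some six or seven months. A year-long track therefore needs the front wire in the cartilage at the base of the dorsal spine. Your tags finish in three weeks, far short of that, and a familiar procedure will keep down the extra handling that could affect survival.

1. Before sailing, confirm each tag's release date and its setting for release at constant depth.
2. Pack one kit per fish, with two plastic plates of roughly 45 × 10 × 2 mm, silicone backing 3 mm thick, 0.8 mm stainless wire and a 1 mm braided nylon harness.
3. Select sharks that represent the range of conditions among live discards, and count those already dead. Tagging only lively fish would flatter your estimate.
4. Note length, sex, condition and air exposure. Keep seawater flowing over the gills while tagging, and watch out for both spines.
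5. Position the plates at your normal site. Pass two parallel hollow needles through the muscle, well above the backbone, then feed the wires across and fasten the plates on their backing.
6. Leave enough loop for the tag to stream clear of the fin, with little slack to snag. Release the fish promptly and log the time and place.
7. Read each depth record before assigning a fate. Continued vertical movement through day 21 supports survival, whereas sinking followed by a prolonged constant depth suggests death. List recaptures and faults separately, and treat silent tags as unknown.
8. Examine any hardware you get back, and report three-week survival with a confidence interval. Show how the estimate changes if the unknown fish all lived or all died.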